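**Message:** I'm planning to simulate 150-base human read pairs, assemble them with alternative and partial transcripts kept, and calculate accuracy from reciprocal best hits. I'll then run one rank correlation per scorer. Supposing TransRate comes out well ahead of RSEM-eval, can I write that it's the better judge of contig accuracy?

**Reply:** Your overlapping contigs will be living off the same reads, and anything measured while sharing can fall short of its worth. Yeast engineers meet this when individually helpful enzymes disappoint once tethered together on fat droplets, probably through crowding.

In your case, a longer contig can take every read from an accurate one inside it, sending that one to the bottom score. TransRate's lead could thus reflect how the tools treat redundancy.

Before writing that sentence, see whether the ranking survives without those contigs, because it can flip. Drop rows with either a minimum TransRate score or a nonpositive RSEM-eval score, and correlate again. Publish the full and filtered results together, with the cutoffs and counts. Make your claim only if both support it.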